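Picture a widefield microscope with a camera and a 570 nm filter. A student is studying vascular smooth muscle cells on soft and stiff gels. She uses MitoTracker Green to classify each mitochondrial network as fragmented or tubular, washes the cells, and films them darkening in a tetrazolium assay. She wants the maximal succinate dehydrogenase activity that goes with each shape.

Taken at face value, her slopes will probably underestimate capacity. Routine MitoTracker Green staining can slow this enzyme, whatever microscope records it, and the loss survives both washing and an artificial electron carrier. She should classify the networks using matrix-targeted GFP, which has no detectable effect on the rate, and then assay those cells. She needs that label on both gels, since GFP and dye can give different mitochondrial volumes. The evidence covers only airway muscle, so she should also run unlabelled sister cultures to check the GFP and learn what the dye cost her.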